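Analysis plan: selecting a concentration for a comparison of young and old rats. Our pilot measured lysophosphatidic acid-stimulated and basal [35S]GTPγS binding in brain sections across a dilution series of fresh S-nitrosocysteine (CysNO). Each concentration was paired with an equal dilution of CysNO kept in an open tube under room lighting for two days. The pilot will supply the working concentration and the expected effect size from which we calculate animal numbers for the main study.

Normalizing each point to its aged partner could give the wrong direction of effect, and with it the wrong concentration and sample size. Aged CysNO can nearly abolish receptor-stimulated binding, so real inhibition by fresh donor could appear as enhancement. This is a qualitative observation with no known concentration dependence, and we will measure our own stock rather than apply a correction.

First, we will repeat the series with untreated and pH-matched vehicle sections, analyzing aged stock as a separate treatment. We will add muscarinic and adenosine A1 agonists. Suppression of all responses, including the normally insensitive A1 response, will disqualify the aged stock as a control, whatever its remaining S-NO absorbance.

Second, we will calculate every point as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

Third, we will select a concentration whose effect spares A1, disappears with 1 mM dithiothreitol during labeling, and is reproduced by fresh S-nitrosoglutathione. Animal numbers will then be calculated from these values, their variation between animals and the smallest age difference of interest.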